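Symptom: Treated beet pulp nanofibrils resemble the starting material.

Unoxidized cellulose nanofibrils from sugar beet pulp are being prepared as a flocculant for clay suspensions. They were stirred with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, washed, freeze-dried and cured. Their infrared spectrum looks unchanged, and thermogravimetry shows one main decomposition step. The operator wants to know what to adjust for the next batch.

Likely cause: The silane was discarded with the washings. At pH 4, it probably condenses so slowly that it is still removable at the end of the reaction. A hotter oven cannot fix reagent that has already gone, and even a large excess can be lost this way.

Remedy: Raise the reaction pH to 8. Use these amounts for each gram of dry cellulose, and handle methanol in a fume hood.

1. Disperse 33 g of 3 wt% fibril suspension in 133 mL methanol for 30 minutes.
2. In another vessel, mix 83 mL of 42 wt% methanolic silane with 333 mL water. Bring it to pH 8 with dilute sodium hydroxide and stir for two hours at room temperature.
3. Pour the two together and make sure the mixture is still at pH 8. This is the setting that matters most.
4. Leave it stirring for 24 hours with the heat off.
5. Spin down the solids, wash them well with water, and freeze-dry them.
6. Cure for one to three hours at 110–150 °C, beginning at the gentle end.

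Confirmation: Wash a sample with ethanol and run it beside untreated fibrils. Look for a positive zeta potential, infrared bands near 2850 and 1467 cm⁻¹, and extra mass losses around 230 and 470 °C. A lone step around 350 °C means the treatment has failed again. Passing these checks shows that silane is retained, but it could be either grafted or deposited.

Side effects: Expect poor redispersion and some particles roughly 10 µm across, presumably silane that has condensed with itself. Check the redispersed solid by electron microscopy.

Limits: The remedy is supported for one silane on one type of fibril, so try a small batch of beet material first. Test clay settling separately, since charge alone does not guarantee a good flocculant.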